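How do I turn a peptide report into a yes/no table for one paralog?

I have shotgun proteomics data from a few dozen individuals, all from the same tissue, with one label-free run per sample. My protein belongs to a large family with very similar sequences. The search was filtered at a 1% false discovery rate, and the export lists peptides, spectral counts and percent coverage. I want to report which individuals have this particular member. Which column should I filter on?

**Best answer:** No single column will do. Samples lacking the gene can still yield several of its unique peptides, even at your false discovery rate. The customary two-peptide rule can therefore overcall presence, and insisting on zero peptides may never give you an absence. Carryover and misassignment from relatives are possible, unproven causes. Some labs see no background, so measure yours, ideally in a known negative.

1. Keep peptides matching only your member, and map them onto the mature protein or its defining domain.
2. Take every residue they cover in at least one sample as the scorable region. For each sample, coverage is 100 × residues covered by exclusive peptides / scorable residues. The exported figure usually includes shared peptides, so ignore it.
3. Pick non-overlapping exclusive peptides spanning the region, and compare each one's counts across samples. Real protein gives substantial signal throughout, whereas background is scattered and far weaker.
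4. Plot coverage against the mean count of those peptides, one point per sample. Put cutoffs in the gap between the two groups.
5. Call nearly complete, strong samples present. Call patchy, faint samples absent, even if they have several unique peptides. Leave the rest unresolved. Strong but partial signal could reflect a divergent allele, truncation or fusion.
6. Repeat for an abundant relative that everyone should have. If it drops along with your target, suspect loading or run quality.

You need clear positives and enough exclusive peptides to span the region. If you get a continuum, report abundance. This test has had little validation and its error rates are unknown, so confirm representative calls by genomic sequencing, full-length transcripts or a specific antibody. "Absent" only means no convincing evidence of intact protein.

If you later multiplex positives and negatives with tandem mass tags, negative channels can show almost full coverage. There, compare intensities with known negatives in the same batch and confirm independently.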